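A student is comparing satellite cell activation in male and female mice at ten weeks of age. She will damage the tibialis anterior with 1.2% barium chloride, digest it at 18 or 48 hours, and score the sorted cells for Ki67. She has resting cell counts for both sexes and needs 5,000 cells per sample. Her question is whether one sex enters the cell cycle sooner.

Begin with a muscle containing N satellite cells. A fraction s survives injection, and a fraction r of these is recovered, so the yield before division is N × s × r. If a fraction p is cycling, the positive count is N × s × r × p. Dividing by yield leaves only p. A Ki67 percentage therefore conceals cell death entirely.

Next, let volume vary. At 10 µL, s is already about one-half or somewhat lower. At 50 µL, it falls much further and division is delayed. Flooding the muscle thus alters the very timing she seeks, and normal regeneration weeks later cannot expose this because the effect is temporary.

Hence she should give both sexes 10 µL and report absolute counts with every percentage. Dividing the 18-hour yield by the same sex's uninjured yield estimates s, provided r is unchanged, which Pax7 counts on sections can check.

Finally, muscles per sample equal cells needed divided by conservative yield. Budgeting 1,800 gives 5,000/1,800, rounded up to three. That allowance rests on limited evidence, so she should replace it with her own pilot value.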